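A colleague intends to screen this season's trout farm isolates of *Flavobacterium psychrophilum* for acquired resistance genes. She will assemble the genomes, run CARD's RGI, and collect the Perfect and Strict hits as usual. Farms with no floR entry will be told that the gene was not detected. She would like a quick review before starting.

The plan needs a positive control. This species has a full-length, 99%-identical floR variant that narrowly fails the bitscore cutoff in the online RGI of 2023–2024. It is ranked Loose, so her table would exclude it unless it were nudged to Strict.

She should first put a public carrier of that variant through her own pipeline. If floR appears, her settings are adequate for it and she can proceed. If it does not, she should start by including Loose hits, picking out those with high identity and nearly complete coverage, and comparing them with ResFinder, imperfect matches included, before writing to any farm.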